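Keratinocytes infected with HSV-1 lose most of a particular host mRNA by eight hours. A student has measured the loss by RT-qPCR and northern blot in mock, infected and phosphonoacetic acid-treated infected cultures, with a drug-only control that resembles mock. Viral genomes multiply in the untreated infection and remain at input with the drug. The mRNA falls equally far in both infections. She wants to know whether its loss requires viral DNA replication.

Start from how the signal arises. Viral RNA production is roughly the number of templates multiplied by the transcription from each. A polymerase inhibitor holds templates at input, so it both removes replication and tends to reduce viral RNA.

A response that disappears under the drug therefore has two possible explanations: it needed replication, or it needed more viral expression. Separating them calls for a nonreplicating but strongly transcribing virus, such as an ICP4 mutant, and viral RNA measured against spike-ins.

Here, however, the mRNA falls just as far with the drug as without it. There is no missing response to explain. Whatever expression the drug removed, what remained of the infection was enough.

The ordinary comparison therefore holds. Genomes at input verify the block, the drug-only control excludes an effect of the compound alone, and two assays agree on the loss. The student should plot genome copies beside mRNA abundance and report that the loss does not require viral DNA replication in these cells at eight hours. She needs no further mutants for that conclusion.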